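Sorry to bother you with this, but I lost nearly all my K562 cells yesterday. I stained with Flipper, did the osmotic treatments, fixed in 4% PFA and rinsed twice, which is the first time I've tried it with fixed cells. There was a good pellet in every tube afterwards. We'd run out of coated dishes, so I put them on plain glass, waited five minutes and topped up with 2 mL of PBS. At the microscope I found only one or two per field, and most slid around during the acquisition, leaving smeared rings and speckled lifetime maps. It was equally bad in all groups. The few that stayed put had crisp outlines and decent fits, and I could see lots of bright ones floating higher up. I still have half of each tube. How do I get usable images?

Your cells are floating, because fixed K562 barely stick to plain glass.

1. Coat glass with 0.01% poly-L-lysine for 20 minutes, rinse with water and dry.
2. Resuspend a little of one sample in 50 µL of protein-free PBS.
3. Let the drop settle for 30 minutes, covered and dark.
4. Image without topping up, then do the rest if they stay still.

If you have no coating, spin them in a glass-bottomed plate at 200 g for three minutes, or hold them under a thin 1% agarose pad made in PBS. Avoid detergent and mountant, which disturb Flipper.

Lifetime differences can survive fixation, but may not keep in storage, so image today and compare only identically fixed groups. Hypotonic cells should read higher than isotonic ones. If not, repeat and fix sooner, while they're still swollen, or image live.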